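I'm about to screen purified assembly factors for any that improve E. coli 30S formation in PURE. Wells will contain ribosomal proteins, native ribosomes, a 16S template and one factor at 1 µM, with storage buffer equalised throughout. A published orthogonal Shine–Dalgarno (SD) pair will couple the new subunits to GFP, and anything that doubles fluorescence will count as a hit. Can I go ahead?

A fold-change threshold assumes that the baseline comes from the process you hope to improve. When a bystander can generate the same signal, it pads that baseline and flattens real gains. Your bystanders are the native ribosomes. If they supplied half the baseline GFP, a factor that doubled assembly would raise fluorescence only 1.5-fold, and you would discard it.

So spend one plate testing the published SD in your own PURE. Experience varies between labs: it may be silent, or leak up to about 10% of normal expression. Measure your reporter and a normal-SD version with native ribosomes alone, then with engineered subunits alone, and include a blank lacking 16S.

If native ribosomes read it, try complementing the standard strong SD and the native anti-SD together, with spacing unchanged and purified bS1 supplied. That can leave only background, roughly 2%. You need exclusion in just one direction, so the new subunits' ability to read other messages is harmless. Repeat the test, and start screening once native output is near the blank and matched output is well clear of it.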